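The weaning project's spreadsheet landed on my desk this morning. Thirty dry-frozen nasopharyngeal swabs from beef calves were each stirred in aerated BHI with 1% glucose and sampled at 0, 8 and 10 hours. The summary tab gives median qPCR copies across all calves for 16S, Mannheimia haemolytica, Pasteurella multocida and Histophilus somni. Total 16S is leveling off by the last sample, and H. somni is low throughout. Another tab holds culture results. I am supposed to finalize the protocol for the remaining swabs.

It would be easy to write "harvest at 10 hours, unsuitable for H. somni" and blame the missing CO₂ and supplements. These data support neither conclusion.

For one thing, the median covers every calf. If most never carried H. somni, I am looking at background. I'll begin by splitting each species according to the culture tab.

For another, sampling ended too soon. H. somni can grow in this mixed broth whatever it needs alone, and may gain severalfold between 10 and 14 hours while 16S barely moves. P. multocida also runs late, whereas M. haemolytica is largely finished by 8.

So I need a longer run with unused swabs of known culture status, both positive and negative. Each gets 14 mL of the same broth at 35°C, with brisk stirring and a permeable seal. I'll collect 1 mL pellets at zero and at two-hour intervals from 8 to 18, then repeat the four assays with matched DNA input.

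The protocol will specify whichever hour puts the three targets jointly highest in positives and distinct from negatives. I expect about 14, but that is only lightly supported until I see our curves.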